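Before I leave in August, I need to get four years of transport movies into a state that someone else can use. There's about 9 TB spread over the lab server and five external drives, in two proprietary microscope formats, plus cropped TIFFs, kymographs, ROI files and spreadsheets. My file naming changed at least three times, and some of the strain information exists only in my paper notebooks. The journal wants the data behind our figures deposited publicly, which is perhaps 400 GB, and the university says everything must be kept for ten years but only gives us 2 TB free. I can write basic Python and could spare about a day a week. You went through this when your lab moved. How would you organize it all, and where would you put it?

I haven't been through a lab move myself, but I'd keep the existing filenames, build one searchable index, and store the public data and full archive separately.

- Copy the five drives to one place first, keeping a folder per source, and verify checksums.
- Scan your notebooks next, since only you can interpret them.
- Use Python to make a CSV with one row per movie: ID, path, checksum, date, pixel size and frame interval. Bio-Formats reads most proprietary metadata. Add strain, condition, notebook page and associated analysis files, doing published experiments first.
- Deposit the 400 GB in the BioImage Archive, which is free and suits this size, including OME-TIFF copies, ROIs and spreadsheets. Start early to get your accession number.
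- Ask research IT about tape or cold storage for all 9 TB, citing the retention rule. Otherwise, AWS Glacier Deep Archive costs roughly $110 a year, plus retrieval and download fees. Use an institutional account and keep a second copy on the lab server.

Use the free 2 TB for the index, scans, analysis files and a README explaining your naming schemes. Budget ten to twelve working days, and have your PI name someone to own the archive. In July, ask a labmate to trace one figure back to its raw movie unaided, and fix whatever stops them.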